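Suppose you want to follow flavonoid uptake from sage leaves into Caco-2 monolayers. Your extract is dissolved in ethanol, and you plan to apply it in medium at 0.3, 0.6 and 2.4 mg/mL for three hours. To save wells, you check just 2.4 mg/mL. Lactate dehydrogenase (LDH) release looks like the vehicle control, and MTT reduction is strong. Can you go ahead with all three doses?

Not yet. Leakage can be bell-shaped, vanishing at a high dose while membranes fail four to eight times lower, possibly because harmful constituents precipitate. Early MTT can miss this. The evidence is narrow, so test your own extract. Measure three-hour LDH in twofold steps from 2.4 to about 0.04 mg/mL, at constant ethanol, with vehicle and full-lysis controls. Accept only doses below the first to exceed 10% of vehicle-corrected lysis. Also centrifuge cell-free mixtures: if the fraction of absorbance lost grows with dose, your extract is precipitating.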